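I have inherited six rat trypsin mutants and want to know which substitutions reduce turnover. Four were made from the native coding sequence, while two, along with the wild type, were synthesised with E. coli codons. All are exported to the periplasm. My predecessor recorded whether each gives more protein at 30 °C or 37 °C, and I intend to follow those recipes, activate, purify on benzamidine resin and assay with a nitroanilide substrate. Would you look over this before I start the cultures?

The main change I would make is to give all seven proteins the same gene background and growth temperature. With a hard-to-fold protease, the very same amino acid sequence can show apparent kcat values three- to fivefold apart depending on how it was encoded and expressed. Following seven separate recipes could make a harmless substitution look damaging. Benzamidine selects molecules that bind, which need not all turn over normally.

Start with the DNA. Four mutants already use the native sequence, so rebuild the other two and the wild type in it. The constructs should differ only at the mutated codons.

Next, run a wild-type pilot at both temperatures and let purified specific activity decide between them. Native codons at 30 °C are a sensible first guess, though no combination always wins. Then fix the temperature, strain, induction, activation and purification for the whole panel, adding flasks for low producers.

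Prepare each protein several times from separate cultures. That variation is your yardstick for a real effect, whereas curve-fitting errors describe only one sample.

Measure active sites with a burst titrant such as p-nitrophenyl guanidinobenzoate. Use kcat = Vmax/[active sites], and list [active sites]/[total enzyme] beside each value.

Inspect the curves for a downturn at high substrate. Where there is one, use v = Vmax/(1 + Km/[S] + [S]/Ki). Give kcat/Km more weight whenever Km lies near Ki or the top of your substrate range, because the separate constants are then unreliable.

Finally, produce any interesting mutant alongside the wild type at the second temperature, and see whether the fold change holds.

This advice draws on limited work with enterokinase, where misfolding is suspected but unproven, so your pilot is a useful test for trypsin. Treat any kinetics from the old recipes as apparent values in which mutation and production effects cannot be separated.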